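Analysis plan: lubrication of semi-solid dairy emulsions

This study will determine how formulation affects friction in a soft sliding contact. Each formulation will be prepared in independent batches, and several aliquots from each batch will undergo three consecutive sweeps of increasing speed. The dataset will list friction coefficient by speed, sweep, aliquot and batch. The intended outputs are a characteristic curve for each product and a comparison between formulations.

The primary analysis will use only the first sweep of each fresh aliquot, recorded after a fixed rest without running-in. Sliding appears to disrupt emulsions and deposit fat on the surfaces. Pooling sweeps, or discarding the first, could therefore understate friction unequally across formulations and shrink their differences.

First sweeps will be averaged at each speed within batches, then reported as the mean and standard deviation across batches. Formulations will be compared at the boundary peak and at 5, 50 and 150 mm/s. Local dips will be flagged before smoothing, because subsequent points may represent altered material.

The secondary analysis will address shear stability. Second and third sweeps will each be averaged separately, and any change in ranking will be noted. Each aliquot's relative decline in peak friction from sweep one to three will be calculated as (μ₁ − μ₃)/μ₁. A small decline with constant peak width and no dip will suggest stability.

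Since evidence for coalescence is indirect, checks will include microscopy before and after sliding, and a Newtonian oil run on fresh pins.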